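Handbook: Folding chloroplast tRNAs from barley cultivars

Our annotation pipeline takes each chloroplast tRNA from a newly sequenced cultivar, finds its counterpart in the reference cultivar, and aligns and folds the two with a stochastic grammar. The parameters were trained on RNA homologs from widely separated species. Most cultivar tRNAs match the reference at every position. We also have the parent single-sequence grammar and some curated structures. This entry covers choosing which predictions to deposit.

1. Fold exact matches with the single-sequence grammar unless you can find a diverged partner. The pairwise model may have learned that conservation signals pairing, and exact matches make even loops look conserved. Expect extra pairs, no better sensitivity, and up to about ten points lower positive predictive value (PPV).

2. Look in other species for partners of about 55–80% identity, because their substitutions can improve both measures.

3. Check the choice on curated tRNAs, since the evidence comes from one grammar and its explanation is untested. Train both grammars on the same structures, then fold each target alone, against itself, and against a diverged homolog. Score only the target so that the runs are comparable.

4. Record sensitivity (correct/reference pairs) and PPV (correct/predicted pairs) separately, because sensitivity ignores false pairs.

5. Divide sensitivity by PPV to obtain predicted pairs per reference pair. If self-comparison raises this ratio with flat sensitivity, it is overcalling. If sensitivity collapses, inspect the implementation, because this bias should leave it intact.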